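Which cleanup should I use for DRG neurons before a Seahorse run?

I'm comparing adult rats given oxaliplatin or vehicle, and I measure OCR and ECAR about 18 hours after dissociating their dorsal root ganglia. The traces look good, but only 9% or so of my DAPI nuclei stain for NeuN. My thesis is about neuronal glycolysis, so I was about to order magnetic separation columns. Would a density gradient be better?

Adult DRG neurons are enormous next to the cells around them, and they stick to plain plastic much less firmly. Their size is probably why they can dominate ECAR as well as OCR in overnight cultures, despite glia's glycolytic reputation. Either cleanup could cost you large neurons for no benefit. There isn't much evidence on this, but their weak grip gives you an easy check.

Leave the plate uncoated. Soon after seeding, rinse a few wells from each rat several times with medium, having piloted the delay beforehand. Next morning, give rinsed and intact wells the same injections. Then fix and stain them, making sure that the rinsed wells still hold plenty of non-neuronal cells.

After background subtraction, the non-neuronal share is (rinsed rate / intact rate) × (NeuN-negative count in intact wells / NeuN-negative count in rinsed wells). Work it out for both readouts, basal and stimulated. If it's too small to explain your drug effect, you don't need the columns.

Treat the number as an estimate. Surviving neurons inflate it, satellite glia may leave with the neurons, and glia may act differently alone.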